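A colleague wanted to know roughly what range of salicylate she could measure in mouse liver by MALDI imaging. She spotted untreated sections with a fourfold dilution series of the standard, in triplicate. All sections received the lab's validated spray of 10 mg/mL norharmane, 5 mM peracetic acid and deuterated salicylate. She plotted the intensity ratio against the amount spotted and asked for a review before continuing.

Her spacing is appropriate. Fourfold steps cause trouble when the quantity being varied is peracetic acid, which alters matrix crystallization and can turn from helpful at 5 mM to harmful at 10 mM. Here every section received the same validated additive level, and only the analyte amount changed. The ratio should climb steadily with that amount, so there is no narrow optimum to step over. She should fit the calibration as usual, check blanks, residuals and replicate precision, and work within the range that passes.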